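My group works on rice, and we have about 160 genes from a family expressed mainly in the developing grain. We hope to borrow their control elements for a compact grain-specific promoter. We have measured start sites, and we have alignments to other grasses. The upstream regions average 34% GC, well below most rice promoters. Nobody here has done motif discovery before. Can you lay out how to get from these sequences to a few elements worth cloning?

Run discovery under two backgrounds, combine the candidates, and deal with base composition in separate tests afterwards. A model fitted only to your AT-rich regions predicts plenty of short AT-rich words. A functional element of that kind, if only modestly enriched, then cannot stand out among all possible motifs. A general promoter model can reveal it, although that model may lose other motifs and admit artifacts.

1. Prepare the input by collapsing recent duplicates. Begin with 200 bases upstream, and try 500 afterwards, since length dilutes signal.
2. Build the first background from a few kilobases around your start sites and the second from every rice promoter. Run MEME with each, changing nothing else. Add a word-counting search with Weeder, and retain candidates from any run. This is the step to protect if time is short.
3. Mask the leading motif and repeat, masking the same length in controls. Do not count on this to replace the second background.
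4. Scan with your candidates and known plant matrices. Lower a threshold only if it builds the proximal peak without adding many distant hits.
5. Test position. With k proximal sites and m in the adjoining upstream window of equal size, calculate the probability of at least k successes in k + m binomial trials at 0.5.
6. Test enrichment against 10,000 dinucleotide-preserving shuffles. Report the observed count over the shuffled mean, with p equal to the share of shuffles that match or exceed it.
7. Test whether conservation across grasses is higher within sites than elsewhere in the promoters, using a one-sided rank-sum test.

Adjust for the number of motifs, and clone those passing all three tests first. Plot the locations of the others, because narrow peaks and GC gradients can mislead window comparisons.

Support for this approach comes from one mammalian gene family, and no background or Markov order is known to be best everywhere. Check that your settings find any elements already established for your genes. Rare or degenerate sites may still escape.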